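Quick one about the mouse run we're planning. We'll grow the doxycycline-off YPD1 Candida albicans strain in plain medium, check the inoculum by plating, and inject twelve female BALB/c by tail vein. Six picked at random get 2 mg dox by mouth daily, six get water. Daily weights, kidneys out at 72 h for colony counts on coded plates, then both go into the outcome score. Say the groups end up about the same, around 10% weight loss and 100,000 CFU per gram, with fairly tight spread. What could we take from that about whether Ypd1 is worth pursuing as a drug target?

I'll start with what the cells bring into the mouse. Plain medium leaves YPD1 on, so both groups receive the same yeast, and plating confirms only the viable dose. Depletion then needs doxycycline to arrive and existing protein to be diluted out. Two milligrams is roughly 100 mg/kg, a generous dose, so I expect repression well within 72 hours. Still, nothing here measures it, and failed depletion would also give matching groups.

What else does doxycycline do? It binds iron, dampens inflammation and can upset the gut, which could shift weight. Provided the water is given the same way, handling cancels. For the antibiotic to conceal a useful antifungal effect, it would have to offset both the weight benefit and a large fall in colonies almost exactly, which I find unlikely.

Then I come to homogenising and plating, which I can't assume treat both groups alike. Ypd1 restrains the Hog1 pathway. Losing it kills Saccharomyces, but C. albicans survives with activated Hog1 and becomes clumpy and filamentous. A clump or a long hypha gives one colony however many cells it contains, and grinding can rupture hyphae. Control fungi also form filaments in kidneys, so the size of the bias is uncertain, but equal counts could hide more fungus in the doxycycline group. Similar weight loss argues against much worse disease by day three, and this bias would not hide a benefit.

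I would take the result as giving no support to Ypd1 as a drug target, most likely because the fungus tolerates its loss. I wouldn't conclude that fungal biomass was equal or that inhibition is harmless. I would save kidney tissue for fungal YPD1 transcript, fungal DNA and histology. If repression is confirmed and biomass is unchanged or higher, I would deprioritise Ypd1 as a standalone target. If repression failed, the run hasn't tested it.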